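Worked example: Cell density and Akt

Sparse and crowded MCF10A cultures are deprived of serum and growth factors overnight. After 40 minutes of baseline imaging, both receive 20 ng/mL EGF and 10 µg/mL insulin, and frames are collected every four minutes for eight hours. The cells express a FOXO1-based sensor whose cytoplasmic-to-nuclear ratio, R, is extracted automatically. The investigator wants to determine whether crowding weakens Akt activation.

The abrupt move from starvation into EGF and insulin is the detail that governs this analysis. It triggers roughly an hour of sensor export that Akt only partly explains. An early difference between densities could thus come from other inputs, probably other kinases. Because those inputs respond to the stimulus, correcting for resting R does not cancel them. The comparison belongs in the sustained phase.

First, locate that phase. At each density, image unstimulated wells beside stimulated wells pretreated with vehicle, MK2206 alone or ipatasertib alone. Use the smallest doses that inhibit Akt completely. Even complete inhibition allows a hump in R lasting about an hour, after which the trace lies well below the vehicle plateau. The hump alone is no evidence of drug failure.

Second, express the population median change from baseline under each drug as a fraction of that under vehicle:

f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t).

Choose a start after which f remains near zero for both drugs at both densities. This check matters because the one-hour guideline rests on a single sensor design, cell line and stimulus combination. If controls cannot be obtained, omit at least 60 minutes, and preferably 90.

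Third, identify divisions by the sudden drop in R and end those traces about 75 minutes earlier, so that mitotic rounding does not enter the score.

Fourth, calculate each cell's median R across the shared window, for example 90–480 minutes, and subtract its median over the 40 baseline minutes.

Finally, test the scores before comparing densities across replicate cultures. Pretreated cells should lie near or beneath the unstimulated level, and inhibitor applied on the plateau should bring R down. Inspect for saturation as well, since a strong stimulus can compress differences for the first four to eight hours. If both cultures sit at the sensor's upper limit, reduce the stimulus or extend the movie.

Any claim about crowding and the first minutes of signaling requires a separate assay, such as PRAS40 phosphorylation.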